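Broad, star-shaped cells creep from the edge of a piece of cultured retina. They are glia, and some stain for βIII-tubulin, the supposedly neuronal protein used to measure axon growth. More emerge after an interruption of blood supply, so a larger stained area can be mistaken for regeneration.

A change of location can be equally deceptive. The G42 reporter mouse highlights fast-spiking neurons in neocortex, but its labelled cells in the olfactory piriform cortex fire slowly, with broad spikes. Both labels have been carried beyond the conditions that justified their names, and both then confuse one population with another.

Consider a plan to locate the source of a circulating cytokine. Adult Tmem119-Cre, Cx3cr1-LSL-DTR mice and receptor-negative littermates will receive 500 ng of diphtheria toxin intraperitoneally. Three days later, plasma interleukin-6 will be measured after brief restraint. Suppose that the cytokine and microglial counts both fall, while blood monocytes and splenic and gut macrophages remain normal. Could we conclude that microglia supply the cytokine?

The inference extends a definition made in the brain to every organ that releases proteins into blood. Plasma, like stained area, pools contributions from different cells, and the driver genes, like G42, select different cells in different places. Any contribution from another depleted population would inflate the role assigned to microglia. The result would show only that depletion of receptor-bearing cells lowers the cytokine.

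There is a definite alternative candidate. Adult lung interstitial macrophages express both drivers, and systemic toxin eliminates them at roughly a tenth of the dose used here. Their contribution to this response remains to be tested.

Select further tissues from a body-wide expression survey, and examine lung and brain together on days 1, 3 and 7 after 0, 50, 150 and 500 ng. Then repeat the restraint test after 50 ng, at a time when counts confirm lung depletion with microglia intact, bearing in mind that recovery begins around day 3. A lower cytokine response in that group would argue against microglial loss as the sole cause.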